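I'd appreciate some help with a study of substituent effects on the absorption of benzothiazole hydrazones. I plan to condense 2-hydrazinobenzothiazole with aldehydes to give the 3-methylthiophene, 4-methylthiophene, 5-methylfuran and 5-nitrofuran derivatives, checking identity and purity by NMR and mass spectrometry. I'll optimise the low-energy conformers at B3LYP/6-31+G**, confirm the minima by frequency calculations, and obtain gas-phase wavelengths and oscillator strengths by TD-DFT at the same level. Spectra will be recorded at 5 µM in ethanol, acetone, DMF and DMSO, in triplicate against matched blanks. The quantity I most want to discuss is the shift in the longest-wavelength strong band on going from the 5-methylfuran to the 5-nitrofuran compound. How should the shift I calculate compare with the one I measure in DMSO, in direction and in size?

The strong long-wavelength band in these hydrazones comes from a π→π* transition across the conjugated system. In the methylfuran compound, it moves charge only modestly. A nitro group lowers the LUMO considerably and concentrates it on the nitrofuran end, so excitation transfers charge from the benzothiazolyl hydrazone donor and produces a much more polar excited state.

Would leaving out the solvent matter for a difference between two related compounds? It would cancel if DMSO moved both bands equally, but here it should not. As rough estimates, DMSO might lower the methylfuran transition by 0.1 eV or less and the nitrofuran transition by 0.2–0.4 eV, helped by hydrogen bonding to the more acidic NH. That difference amounts to tens of nanometres, a substantial part of the substituent shift itself.

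B3LYP adds an error in the opposite direction, because it tends to place charge-transfer states too low in energy. This exaggerates the nitro shift and may offset some or all of the missing solvent effect.

You should therefore find a clear red shift in both calculation and experiment, but you cannot rely on the sizes matching. Omitting DMSO pushes the calculated shift too low, while the functional's error makes the final gap uncertain. Close agreement could simply be cancellation, and the measured shift will include a solvent contribution as well as the intrinsic substituent effect.

To discuss the size, repeat both calculations with a DMSO continuum model, check them with a range-separated functional such as CAM-B3LYP, and compare shifts in eV. Your four solvents will help show how differently the two compounds respond, although all are polar and none approximates the gas phase. If the nitro compound shows an extra band much further to the red in DMSO or DMF, see whether a trace of acid removes it, since that would indicate the deprotonated hydrazone.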